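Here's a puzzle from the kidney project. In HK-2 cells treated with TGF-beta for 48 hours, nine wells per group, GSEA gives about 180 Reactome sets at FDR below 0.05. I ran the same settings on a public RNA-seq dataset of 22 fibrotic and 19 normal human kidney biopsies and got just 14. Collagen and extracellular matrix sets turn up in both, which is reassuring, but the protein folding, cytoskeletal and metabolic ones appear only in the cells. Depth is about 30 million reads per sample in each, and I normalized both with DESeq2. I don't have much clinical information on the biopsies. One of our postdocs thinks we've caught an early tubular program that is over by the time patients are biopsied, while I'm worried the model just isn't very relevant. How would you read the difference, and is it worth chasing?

I wouldn't read 180 versus 14 as evidence for either an early program or a poor model. If you used phenotype permutation, many cell-only sets may be false. With tight replicates, signal-to-noise scores grow with read count, so a few abundant responders can carry whole sets, and shuffled labels rarely match those scores. Reactome's overlap multiplies those hits. Replicate wells also reveal tiny shifts that patient variation and mixed cell types hide. The shared matrix signal supports the model for that response.

It's worth a day of reanalysis before any experiments.

1. Inspect the cell-only plots and leading edges. Jumps at the same few abundant tubulins, chaperones or glycolytic genes suggest inflated pathway calls. In both datasets, estimate dispersions with edgeR and plot score against mean count. Dispersions well below 0.1 and a steadily widening spread in the cells alone point to this bias.
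2. Run both datasets through voom and camera with use.ranks=TRUE, and drop cell-only sets that disappear. If the bias is there, also switch GSEA to preranked with classic scoring, though gene correlation makes its FDR optimistic.
3. Score the survivors in the biopsies. The same direction with weaker significance suggests limited power. Check tubular markers too, since tubule loss can mask or mimic metabolic changes.
4. Look at injured proximal tubule cells in KPMP single-cell data. Presence in acute injury but not chronic disease would favor your postdoc's idea, presence in both suggests dilution in bulk tissue, and absence from both points toward a culture effect.

If a broad program survives and appears in patient tubules, try a 6, 24, 48 and 96 hour time course with matched controls in primary tubular cells. Otherwise, concentrate on the shared matrix biology.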